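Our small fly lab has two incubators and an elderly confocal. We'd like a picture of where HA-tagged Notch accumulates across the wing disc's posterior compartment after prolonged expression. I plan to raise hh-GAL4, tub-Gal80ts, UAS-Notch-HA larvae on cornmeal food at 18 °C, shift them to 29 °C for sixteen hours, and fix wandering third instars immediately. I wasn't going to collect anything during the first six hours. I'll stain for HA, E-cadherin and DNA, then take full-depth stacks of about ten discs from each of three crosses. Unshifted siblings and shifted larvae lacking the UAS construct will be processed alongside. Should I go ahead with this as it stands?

The aim is a picture of accumulated protein after prolonged expression, so the first requirement is that sixteen hours provides enough of it. Gal80ts repression takes several hours to lift at 29 °C, but that should still leave roughly ten hours or more for synthesis and trafficking. Samples from the first six hours would mainly describe the onset of expression, which is not the question being asked.

The next requirement is that the signal reflects induced protein. Unshifted siblings will reveal leakage at 18 °C, and shifted larvae without the UAS construct will reveal antibody background under the same temperature treatment. The anterior compartment supplies a further comparison within each disc. Because hh-GAL4 is also active in peripodial cells, a projection could merge two epithelia, but full-depth stacks with E-cadherin and DNA allow them to be separated. Those channels also help to reveal any loss of signal with depth on an older confocal.

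The least secure assumption is that the tissue remains a fair setting in which to read the pattern. Excess Notch can alter signalling and growth, and a resulting fold could stack apical surfaces together and resemble a local accumulation. Overloaded trafficking could likewise produce puncta that endogenous Notch would not form. Yet sixteen hours allows only one or two cell divisions, limiting overgrowth, and folds would be recognisable in the junctional and nuclear channels. Accumulation caused by sustained expression is itself what the picture is meant to show. Cleavage means that HA marks whichever Notch fragments carry the tag, which is also consistent with that descriptive aim.

About thirty discs from three crosses are ample to establish a representative pattern, and the two incubators cover both temperatures. There is little risk of a misleading picture of overexpressed Notch-HA, and the experiment should go ahead as it stands.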